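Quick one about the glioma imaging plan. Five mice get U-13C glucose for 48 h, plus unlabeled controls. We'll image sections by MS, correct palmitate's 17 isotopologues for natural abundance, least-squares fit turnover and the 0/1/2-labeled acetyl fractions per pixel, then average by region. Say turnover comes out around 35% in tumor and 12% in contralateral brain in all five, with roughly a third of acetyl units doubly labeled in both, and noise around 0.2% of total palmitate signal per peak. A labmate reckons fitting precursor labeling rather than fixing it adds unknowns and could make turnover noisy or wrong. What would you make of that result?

I'll start with whether the data can separate turnover from precursor labeling. With a third of acetyl units doubly labeled, new palmitate forms a broad envelope peaking around M+4 to M+6, and at most about (2/3)^8, or 4%, remains unlabeled. The envelope's shape gives precursor labeling, while its area gives turnover. Even at 12% turnover, the main peaks are roughly 2 to 3% of total signal, ten or more times the noise. I'd estimate turnover uncertainty at roughly one percentage point per pixel, against a 23-point gap. The parameters would trade off badly only with much weaker labeling.

Next I think about what slides, matrix, embedding medium and handling add, since palmitate is a common contaminant. It would inflate M+0 and lower apparent turnover, and unlabeled mice wouldn't reveal it. But turning 35% into 12% requires two thirds of the contralateral signal to be contamination, with almost none in tumor on the same section. That is unlikely in lipid-rich brain, and off-tissue pixels offer an easy check.

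The glucose also feeds the liver, which can export labeled palmitate to a leaky tumor. That could contribute, although the matching precursor patterns fit local synthesis well.

I'd accept the result: about three times as much of the measured palmitate pool was newly made over 48 hours in tumor as in contralateral brain. That is a fraction of the pool, so it isn't an absolute synthesis rate. I'd keep fitting precursor labeling, because these data constrain it well and fixing it wrongly would introduce bias.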